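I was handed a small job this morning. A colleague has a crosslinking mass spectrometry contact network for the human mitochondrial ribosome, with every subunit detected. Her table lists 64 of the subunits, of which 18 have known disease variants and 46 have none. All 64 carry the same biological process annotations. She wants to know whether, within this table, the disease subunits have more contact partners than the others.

The usual approach is to shuffle the disease labels, and its flaw is that random controls can differ from disease genes in function. That matters when a disease list crowds into a few processes and the background spans the genome. Complexes and metabolic pathways are wired differently, so function can pass for a disease effect, even in a systematic screen. There I would swap control genes in and out until their annotation counts matched.

Here, though, all 64 subunits belong to one machine and carry identical process annotations. Any 18 that I draw already have exactly the functional composition of the disease set. The mismatch starts at zero, and swapping has nothing to improve.

So I will run the ordinary permutation test. I will take the difference in median partner count between the groups, shuffle the labels across the 64 subunits 10,000 times, and find the fraction of shuffles giving a difference at least as large. I will send her the difference and p value, described as an association among these subunits, with no claim about cause.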